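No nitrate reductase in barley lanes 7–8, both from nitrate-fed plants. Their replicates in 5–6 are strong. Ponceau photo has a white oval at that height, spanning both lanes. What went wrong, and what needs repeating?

An air bubble almost certainly sat between the gel and membrane and blocked transfer. The white oval means that no protein reached that patch, so lanes 7 and 8 tell you nothing about nitrate reductase in those plants. You only need to repeat the gel, transfer and probing, using the same extracts. Stripping and reprobing won't help, because there is nothing there to detect.

Rerun samples 7 and 8 at the original loading, alongside 5 and 6 and an uninduced control if you have one. If this is for a figure or densitometry, rerun the whole comparison on one gel. Use aliquots already in sample buffer or kept at −80 °C, since the enzyme degrades readily in thawed leaf extracts.

Equilibrate the gel in transfer buffer for about ten minutes, unless your rapid transfer system says otherwise. Wet the membrane evenly, using methanol first for PVDF, as a dry spot can leave a similar blank. For a wet transfer, assemble the sandwich under buffer, lower the membrane from one edge, and roll it gently, then roll again after adding the filter paper. Replace flattened sponges if the cassette feels loose. It also helps to make and chill the buffer ahead, because freshly mixed methanol and water release bubbles.

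Stain with Ponceau before blocking and check that every lane is continuous around 100 to 110 kDa. If you have enough extract, running a duplicate gel gives you a spare membrane for little extra work. Should a blank recur in the same position, inspect the pads and cassette or electrode plates. Only if the transfer is even and the bands are still missing would I make fresh extracts from those two plants.

Keep the Ponceau photo with the original blot as your reason for excluding those lanes, and record them as missing values rather than zeros. Lanes 5 and 6 remain usable, provided the oval doesn't reach their bands.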